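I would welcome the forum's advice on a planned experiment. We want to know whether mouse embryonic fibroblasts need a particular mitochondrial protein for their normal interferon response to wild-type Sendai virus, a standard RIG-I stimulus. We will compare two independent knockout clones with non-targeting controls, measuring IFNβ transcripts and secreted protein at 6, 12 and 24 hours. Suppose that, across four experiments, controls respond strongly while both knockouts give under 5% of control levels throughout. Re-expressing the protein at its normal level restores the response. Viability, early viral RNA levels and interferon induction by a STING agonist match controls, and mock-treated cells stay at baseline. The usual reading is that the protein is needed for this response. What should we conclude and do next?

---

Under 5% of control is at least a twentyfold loss, so let's see whether anything other than a need for the protein could produce that much.

Could the knockouts simply be slow? Interferon feeds back by inducing RIG-I and IRF7, so a few hours' lag could look dramatic at 6 hours. But a delayed response should be closing the gap by 12 or 24 hours, especially in secreted protein, which accumulates, and it isn't. Feedback might magnify a smaller initial defect, though that would still be a defect in the normal response.

Perhaps they never get enough stimulus. I know that Sendai stocks owe much of their potency to defective viral genomes, which total viral RNA doesn't distinguish. Still, the same inoculum drives the controls strongly and early viral RNA matches, so neither a weak stock nor failed entry fits. A later difference in making stimulatory RNA would struggle to explain the loss at 6 hours, and would itself depend on the protein.

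With a mitochondrial protein, I'd also wonder whether the cells run short of energy for making and secreting interferon. Viability alone wouldn't settle that, but the STING agonist calls on the same TBK1, IRF3 and IFNβ gene, and it works normally. A subtler change, such as lower membrane potential, could impair MAVS while sparing STING. That would explain why the protein is needed, however, and you aren't claiming that it acts directly.

That leaves clonal quirks or off-target editing, a real possibility because fibroblast clones vary widely in interferon output. Two independent clones would have to share the accident, and restoring the protein at its normal level would have to cure it. I can't make that credible across four experiments.

So, given those results, I'd conclude with high confidence that these fibroblasts need the protein for their normal IFNβ response to Sendai virus. Run the experiment as designed and report that conclusion without further controls. Where the protein acts in the pathway is the question for your next study.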